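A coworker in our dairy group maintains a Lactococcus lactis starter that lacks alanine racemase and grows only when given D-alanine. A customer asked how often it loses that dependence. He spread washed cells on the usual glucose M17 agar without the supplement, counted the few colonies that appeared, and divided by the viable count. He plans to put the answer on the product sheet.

Mutants that escape a wall-precursor requirement may have walls too weak for ordinary agar, so his count could be low. He should plate the same cultures on his usual agar and on a version containing 100 g/L sucrose and 5 mM magnesium sulfate. For each, he should confirm colonies on that same selective agar and divide by viable cells plated, counted on its supplemented counterpart. The higher frequency belongs on the sheet. The gap can be roughly tenfold in E. coli, but only this comparison will establish it for his starter.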